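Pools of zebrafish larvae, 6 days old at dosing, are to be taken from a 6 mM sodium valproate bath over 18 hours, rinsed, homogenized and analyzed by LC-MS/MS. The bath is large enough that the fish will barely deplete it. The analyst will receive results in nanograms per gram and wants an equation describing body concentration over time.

These animals already possess functioning livers and kidneys, so their drug content reflects both entry and removal. With bath concentration B,

dC/dt = kin × B − kout × C.

If both coefficients stay fixed, integration from zero gives C = Css × (1 − exp(−kout × t)), where Css = B × kin/kout. Nothing requires Css to equal B. For mostly ionized valproate, expect C to be roughly 1–3% of B.

Holding B constant does not fix the coefficients. If entry slows or removal accelerates until B × kin/kout drops below C, the derivative turns negative. A useful planning shape is 1 : 3 : 1 at 5 minutes, 1 hour and 18 hours, which no rising exponential can fit. Experience differs between laboratories, so test it.

It follows that sampling must reveal the shape. Add 30 minutes, 3 hours and 8 hours, using six or more larvae per pool on three days. Calibrate in matrix for 6–600 µM internally, control for rinse carryover, and calculate µM = (ng/g)/144.2, assuming 1 g/mL. Use the plateau equation only if the values level off. A decline alone cannot identify which coefficient changed, so also examine metabolites, health, and bath concentration and pH.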